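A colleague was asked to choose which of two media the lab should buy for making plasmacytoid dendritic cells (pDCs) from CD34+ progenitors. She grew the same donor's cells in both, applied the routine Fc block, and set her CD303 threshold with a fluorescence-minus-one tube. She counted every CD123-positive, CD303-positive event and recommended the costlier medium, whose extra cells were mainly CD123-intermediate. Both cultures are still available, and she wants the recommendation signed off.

The purchase should wait, because the medium's advantage lies in the cells whose identity is least secure. CD123-intermediate cells from such cultures can take up CD303 antibody while expressing almost no CD303. The likely culprit is CD64, a high-affinity receptor for IgG. A medium that favors these cells could appear severalfold better without making any more pDCs.

Neither of her controls settles this. The binding can withstand a routine Fc block, and a tube that omits an antibody says nothing about where that antibody sticks. The key repair is to pair human IgG with a commercial Fc blocker, which can nearly abolish the false signal while leaving true staining intact.

1. She should divide cells from each medium into five tubes, receiving nothing, the routine block, purified human IgG, TruStain FcX, or both IgG and FcX. A cyanine tandem conjugate calls for a sixth, with IgG and monocyte blocker.
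2. She should start each blocker at 2.5 µL in 50 µL total, titrate the IgG, and allow 15 minutes at room temperature. The antibodies then go straight in, without a wash.
3. Within live, lineage-negative, CD11c-negative events, she should compare CD303 brightness and percent positive for each CD123 population. The best block leaves the least intermediate signal without dimming the high cells.
4. Intermediate cells that lose their signal should be reported as CD303-negative. Any that keep it need sorting and a CLEC4C mRNA measurement. If restaining proves impossible, their staining must be called unverified and possibly nonspecific.
5. She should rank the media by yield, calculated as live harvest × fraction of live cells that are CD123-high and still CD303-positive ÷ CD34+ input.

Some intermediate cells may mature later, but that does not justify crediting the whole fraction as pDCs or precursors. CD64's role is inferred, and the blocking has not been widely validated, which is why she should run the comparison in both media before recommending either.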